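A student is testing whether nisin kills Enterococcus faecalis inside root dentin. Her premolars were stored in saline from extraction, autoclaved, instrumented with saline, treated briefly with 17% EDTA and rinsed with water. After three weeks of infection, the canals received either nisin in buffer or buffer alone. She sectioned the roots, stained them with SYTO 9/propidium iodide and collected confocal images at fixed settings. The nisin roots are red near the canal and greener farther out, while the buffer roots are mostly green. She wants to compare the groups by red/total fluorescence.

**Question 1. When can a red band around a canal be misleading?**

It can mislead when the dentin has been exposed to sodium hypochlorite, especially together with EDTA. Hypochlorite degrades collagen, and the damaged matrix can stain red without any bacteria. That staining fades with depth, so it resembles killing and inflates red/total fluorescence.

**Question 2. Does anything in the history of these roots raise that concern?**

No. Storage and instrumentation used saline, and the treatment was nisin in buffer, so hypochlorite never touched the teeth. EDTA worsens hypochlorite damage, but a brief EDTA rinse alone is no reason to suspect this artifact. Both groups also had the same preparation, which makes the buffer roots a suitable control.

**Question 3. How should she analyze and read her images?**

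She should proceed as planned. She calculates red/(red + green) at matching depths and root levels, then compares groups with the tooth as the independent unit. A higher fraction with nisin indicates more membrane-damaged bacteria, and the gradient can be read as an effect that weakens away from the canal.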